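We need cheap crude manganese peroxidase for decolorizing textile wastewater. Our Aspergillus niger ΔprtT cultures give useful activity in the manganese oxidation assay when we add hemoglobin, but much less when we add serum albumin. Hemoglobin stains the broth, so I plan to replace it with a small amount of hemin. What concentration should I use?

Try 5 g/L soy protein or 7.5 g/L skim milk first, from autoclaved stocks. Neither supplies heme, yet both can equal hemoglobin in this host, while hemin may achieve nothing. Albumin mimics the protein benefit poorly, so your comparison does not establish a heme shortage.

Grow these beside plain medium and filtered hemoglobin at equal protein doses, assaying daily for four days. If either matches hemoglobin's increase, use it. Findings vary between labs, so also check fresh hemin, alone and with protein, and optimize its dose only if it helps.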